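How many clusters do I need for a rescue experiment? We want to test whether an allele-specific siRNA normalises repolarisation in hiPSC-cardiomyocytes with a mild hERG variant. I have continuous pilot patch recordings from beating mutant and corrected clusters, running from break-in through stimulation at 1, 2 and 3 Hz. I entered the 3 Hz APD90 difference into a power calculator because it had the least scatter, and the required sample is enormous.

Re-estimate the difference first. Sample size scales with 1/difference², so underestimating the gap by half quadruples your answer. At 3 Hz you have probably lost long-APD clusters, reducing both gap and scatter. Count how many of each genotype were captured, then use 1 Hz for the paced estimate.

More importantly, open the stretches before stimulation. Even slow pacing can hide a phenotype, probably because the pulse fires before mutant cells drift to a more depolarised starting voltage. Find 1–2 stable minutes without holding current, and average at least ten consecutive beats for APD90, APD20, take-off potential, upstroke velocity and cycle length. If mutants beat more slowly, compare where cycle lengths overlap.

Prespecify spontaneous and paced APD90 as rescue endpoints. For 80% power at α = 0.025 each, you need roughly 19 × (SD/expected rescue)² independent clusters per group, with further allowance for batch structure. Also track whether treatment restores take-off and upstroke.

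Nobody knows how large this masking generally is, so let the two modes in your own pilot guide the calculation.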